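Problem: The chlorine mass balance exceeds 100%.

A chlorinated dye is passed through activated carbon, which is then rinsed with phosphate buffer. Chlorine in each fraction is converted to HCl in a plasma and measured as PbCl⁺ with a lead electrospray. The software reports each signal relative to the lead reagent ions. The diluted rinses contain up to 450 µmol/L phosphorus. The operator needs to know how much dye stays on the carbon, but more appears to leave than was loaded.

Inflated totals can arise when phosphate turns reagent ions into PbH₂PO₄⁺, which the software ignores but which probably still ionizes HCl. For lead, whose chloride selectivity is reflected in aqueous formation constants, the reagent decline is roughly three times the true suppression.

Turn normalization off. Measure a chlorine standard at each fraction's phosphorus level, and divide that fraction's blank-corrected result by the proportion of clean response retained. Check spike recoveries, since evidence beyond model solutions is lacking. Then subtract the corrected amounts from the load to obtain the retained dye.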